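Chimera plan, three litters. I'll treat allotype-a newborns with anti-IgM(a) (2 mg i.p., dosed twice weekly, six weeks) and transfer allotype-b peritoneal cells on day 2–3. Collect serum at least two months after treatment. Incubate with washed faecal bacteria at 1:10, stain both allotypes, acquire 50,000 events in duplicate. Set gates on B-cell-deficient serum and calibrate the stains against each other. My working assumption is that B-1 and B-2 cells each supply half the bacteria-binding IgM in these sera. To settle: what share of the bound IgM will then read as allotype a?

I'm relying on allotype b to stand for donor B-1 cells and allotype a for host B-2 cells, so I want to know what else each step does to that assignment.

The anti-IgM(a) depletes host B cells, but any that lingers also delays their return, clears secreted IgM(a) and could block the staining epitope. With an IgG half-life of roughly a week, two months gives a fall of a few hundredfold, and newly made IgM speeds removal. If 2 mg is the total course, little should remain. If it is each dose, the total is 24 mg, and roughly micrograms per millilitre could persist and slow recovery, so I would confirm that serum IgM(a) has plateaued before collecting.

Stopping treatment also lets host B-1 cells return, and their IgM would be credited to B-2 cells. However, treatment covers their main developmental window, donor cells fill the niche, and adult marrow replaces B-1a cells poorly. If host cells supplied a tenth of the B-1 contribution, allotype a would rise from 50% to 55%. Reaching 70% would take two fifths, which seems unlikely with good engraftment. The B-2 cells carried in the graft push the other way, but should be heavily diluted by new host cells.

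The bacteria bring their own antibody coat, which washing won't fully remove. In mouse faeces that is overwhelmingly IgA, which these stains should ignore, and the B-cell-deficient serum control would reveal existing IgM or direct binding of the stains. Dilution and washing favour avid antibodies, but don't select on allotype, and unequal brightness is covered by the calibration.

On the working assumption, I expect about half the bound IgM to read as allotype a, perhaps slightly more, once host output has recovered. I would calculate that from calibrated, background-subtracted intensity, since one bacterium can carry both allotypes, and check peritoneal B-1 allotypes at harvest.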